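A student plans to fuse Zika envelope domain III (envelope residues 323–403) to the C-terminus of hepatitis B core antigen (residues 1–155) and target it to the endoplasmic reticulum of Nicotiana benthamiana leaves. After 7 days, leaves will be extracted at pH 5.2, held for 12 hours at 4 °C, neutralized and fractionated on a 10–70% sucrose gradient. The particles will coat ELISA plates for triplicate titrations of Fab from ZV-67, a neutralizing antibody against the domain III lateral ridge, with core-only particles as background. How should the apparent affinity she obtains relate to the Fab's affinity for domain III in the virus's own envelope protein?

Carrier fusion or plant expression could disturb folding, although the endoplasmic reticulum supports disulfide formation and domain III normally folds independently. The larger problem is the chosen boundary. Domain III begins near residue 302, so starting at 323 removes its first beta strand and Cys308, which pairs with Cys339 in the domain's only disulfide. The missing segment also contributes to the lateral ridge. This fragment therefore lacks part of the epitope and is unlikely to fold properly, even if the core assembles into particles.

She should expect much weaker binding than to native envelope protein, quite possibly none above background. A meaningful comparison requires the complete domain, roughly residues 301–403.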